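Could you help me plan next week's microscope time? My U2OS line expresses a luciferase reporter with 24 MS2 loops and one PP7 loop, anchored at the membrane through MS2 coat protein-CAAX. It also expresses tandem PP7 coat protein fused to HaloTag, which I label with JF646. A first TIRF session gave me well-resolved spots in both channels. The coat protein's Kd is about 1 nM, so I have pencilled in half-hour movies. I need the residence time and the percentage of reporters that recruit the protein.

Most people would take a frame every 15 s and bridge gaps in the tracks. That joins different molecules into one long false event. Despite its affinity, this protein stays on a loop for roughly 3–4 s in cells, and the loop is then reoccupied. Book two acquisitions instead.

For residence time, label with about 1 nM ligand and take 100 ms exposures about every 0.3 s. Mark on and off states with minimal bridging. Fit an exponential to the on times, allowing for the detection limit and truncated tracks. Then vary laser power and try a loop with tenfold weaker affinity. If dwell barely changes with power, shortens with the mutant, and the RNA stays visible, signal loss means dissociation.

For recruitment, use about 100 nM ligand. Expose protein for 500 ms and RNA for 300 ms, every 2 s for 5 min. Score an mRNA positive after one colocalisation of at least 8 s, using cells with more than 15 mRNAs. Expect about half to qualify, and almost none without the loop. Never apply that cutoff to dwell data.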